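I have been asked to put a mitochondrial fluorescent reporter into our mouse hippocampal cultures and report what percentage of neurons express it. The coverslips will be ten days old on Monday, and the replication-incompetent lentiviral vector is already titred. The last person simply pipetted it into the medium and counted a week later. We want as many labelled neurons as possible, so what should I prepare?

By Monday these neurons will have built a hyaluronan-rich matrix that appears to obstruct the particles, so vector alone would miss cells I could label. I'll dissolve bovine testicular hyaluronidase that morning at 90 U/mL in complete medium and add it warm with the vector, as one-third of the final volume, giving 30 U/mL. Both must stay on for at least 48 hours. I expect better coverage without detectable extra death, but the evidence is limited and comes from rat cortex, so I'll compare labelling and survival against enzyme-free coverslips.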